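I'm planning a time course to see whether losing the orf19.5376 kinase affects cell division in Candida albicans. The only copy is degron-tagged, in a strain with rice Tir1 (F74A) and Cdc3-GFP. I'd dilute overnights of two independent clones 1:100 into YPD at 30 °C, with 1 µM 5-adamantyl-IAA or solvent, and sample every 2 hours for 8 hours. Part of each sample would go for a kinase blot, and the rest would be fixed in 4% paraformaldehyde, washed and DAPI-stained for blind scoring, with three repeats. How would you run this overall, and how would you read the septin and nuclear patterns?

Could the analogue itself disturb budding? Ordinary auxin affects yeast growth at hundreds of micromolar or more, so 1 µM leaves a roughly hundredfold margin. An effect is unlikely, and a treated, untagged Tir1 strain would confirm that.

The rates also fit. Degradation typically takes tens of minutes, against roughly an hour's lag and 90 minutes per division, leaving about four cycles for defects to develop. Medium is the tighter limit: an overnight at OD 20–30 starts at 0.2–0.3 and could reach roughly 5–10 by eight hours. Controls may then bud less, but that would not create chains or abnormal septins.

I would run it as planned, recording OD and diluting dense cultures into matching warm medium if you want late budding indices. Confirm depletion at two hours, fix for about 15 minutes to preserve GFP, and give most weight to the earliest defects.

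Controls should show a neck collar that splits into two rings after nuclear segregation, leaving one nucleus per cell. Misplaced septins appearing before nuclear abnormalities suggest a septin organisation defect. Connected, individually nucleated compartments suggest failed cytokinesis or separation, which a wall stain helps distinguish. Large buds with one undivided nucleus suggest mitotic delay, while multinucleate compartments suggest continued nuclear division without proper partitioning.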